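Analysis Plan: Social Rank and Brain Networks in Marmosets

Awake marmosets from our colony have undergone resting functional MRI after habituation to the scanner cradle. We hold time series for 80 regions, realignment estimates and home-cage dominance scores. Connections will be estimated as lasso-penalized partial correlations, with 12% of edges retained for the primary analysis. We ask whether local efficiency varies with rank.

Initial regression will remove drift, white matter and cerebrospinal fluid signals, and 24 motion terms (six parameters, their preceding values, and both sets squared).

Most importantly, each series will then be regressed on the global signal, x = a + b·g + e, and only residuals will enter graphical lasso. Our primary density falls where this estimator remains vulnerable to motion, around 5–25%; only denser graphs are largely spared. Prior regression lessens that vulnerability, while modeling g as an 81st node should be expected to do nothing for it. A parallel analysis will omit global regression, which can distort comparisons between animals.

Penalties will be tuned per animal to matched densities of 2–50%. At each, we will correlate efficiency with mean framewise displacement and compare pipelines by paired bootstrap over animals. This check is necessary because the supporting evidence is thin and comes from humans.

The final model will be efficiency ~ rank + mean displacement + mean pairwise correlation. If rank influences restlessness, adjustment may remove some true effect.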